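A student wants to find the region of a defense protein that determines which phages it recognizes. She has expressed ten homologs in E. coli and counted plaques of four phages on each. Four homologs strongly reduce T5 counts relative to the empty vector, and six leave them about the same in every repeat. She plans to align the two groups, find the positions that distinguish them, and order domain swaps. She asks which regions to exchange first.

**Question 1. What must she establish before choosing regions?**

She must establish that the six apparent negatives really fail to inhibit T5. Plaques can still form when each infection releases fewer progeny. For illustration, a fourfold loss of yield could leave counts unchanged yet compound to 64-fold over three cycles. Repeated plating shares the same blind spot. If a homolog that recognizes T5 is placed in the inactive group, her alignment may exclude the very positions she wants and direct her to the wrong swaps.

**Question 2. How should she obtain reliable groups?**

She should measure phage multiplication in liquid for all forty pairs. She grows the homolog strains and the empty-vector strain to equal exponential-phase density with identical induction, checking that expression does not slow growth. She adds 0.001 to 0.01 phage per cell, and puts an equal dose into cell-free medium as the input sample.

The cultures shake for roughly three hours. A pilot time course for each phage sets the dose and duration so that the control amplifies at least a hundredfold and is still rising, since inhibited phage can catch up after it plateaus. She removes the cells and titers all samples on the same permissive strain lacking the defense.

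Fold replication is R = final titer / input titer, and log protection is log10(R of control / R of homolog). She reports means and uncertainties from three or more biological replicates.

**Question 3. How do those values guide the swaps?**

With a well-amplified control, R near or below one means no net replication. R above one but reproducibly below the control means partial defense, so that homolog belongs among the inhibitors even if its plaque counts are normal. She should compare magnitudes within each phage. The best swap partners are close relatives of which one inhibits T5, while the other shows no T5 defense in either assay but inhibits another phage, showing that it is functional.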